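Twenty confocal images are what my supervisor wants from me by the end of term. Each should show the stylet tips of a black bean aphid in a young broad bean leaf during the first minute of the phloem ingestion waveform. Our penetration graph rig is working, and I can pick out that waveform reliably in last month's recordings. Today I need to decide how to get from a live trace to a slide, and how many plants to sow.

My first thought was to flood the aphid with liquid nitrogen. That would be quick, but the flow would probably tear it from the leaf and take the stylets too, leaving me no tips to photograph. I need it hanging beneath the blade while I pour on the other face.

So the first job is building a holder that flips the leaf and gold wire contact as a unit. I'll let the aphid get its footing, flip gently, and freeze from above with ingestion still showing on screen. I must have powdered dry ice ready to cover it, and 95% ethanol at −78.5 °C to receive the leaf. After a minimum of two days there and one at −20 °C, I can warm it slowly and hunt for stylets, whether or not the aphid is still attached.

As for sowing, I can only count on a third to a half keeping their stylets. That means plants for 40 to 60 freezes, plus a reserve for dissection mistakes. The supporting experience involves small aphids on thin melon leaves, and the benefit wasn't measured, so I'll check retention and tissue quality in bean first.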